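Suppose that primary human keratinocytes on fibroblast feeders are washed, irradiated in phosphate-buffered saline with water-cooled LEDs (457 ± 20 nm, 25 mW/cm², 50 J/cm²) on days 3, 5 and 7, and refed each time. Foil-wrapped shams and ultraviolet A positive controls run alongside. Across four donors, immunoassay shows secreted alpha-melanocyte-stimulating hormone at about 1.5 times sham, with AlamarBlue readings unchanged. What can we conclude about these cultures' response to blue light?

From the cells' side, each session means a wash, about 33 minutes in saline under the lamp, and then fresh medium. That brief starvation and refeeding could alter secretion, but the shams go through it too. Irradiating in saline also avoids the peroxide that illuminated riboflavin would generate in medium, and water cooling should keep any extra warming small.

Could the cells be responding to stray ultraviolet A? That band ends at 400 nm, nearly 60 nm below your peak, and blue LED emission falls steeply on that side. Delivering even 1 J/cm² would take 2% of the output, far more than such an LED is likely to emit there. Nor is a difference in cell number a good explanation, since 50% more cells, or substantial death and leakage, should have shifted AlamarBlue.

You can reasonably conclude that repeated blue light at this dose raises secreted immunoreactive alpha-melanocyte-stimulating hormone by about half in these cultures, without a detectable loss of metabolic activity. That conclusion applies to the keratinocytes and feeders together. Keratinocytes are the likely source, although identifying which cells sense the light and release the peptide would require testing them separately.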